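Before imaging faint deuterium signals, magnetic resonance operators must track down radio noise. Flicking the light switch can wrongly clear the lighting of blame, because dark fittings may still interfere, probably through power supplies that stay live. The proper reference is the circuit cut at its breaker. For a sensitive measurement, nominally off may be far from absent.

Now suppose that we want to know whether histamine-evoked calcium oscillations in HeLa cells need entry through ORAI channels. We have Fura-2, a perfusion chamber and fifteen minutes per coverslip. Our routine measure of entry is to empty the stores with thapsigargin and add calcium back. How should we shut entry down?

Whatever we choose, we would be certifying it in one assay and trusting it in another, which may respond to leftovers that the first misses. A dominant-negative pore mutant is our light switch. ORAI1-E106Q flattens the add-back in HEK293 cells, yet carbachol oscillations can persist, probably because undetectable influx refills the stores. In HSG salivary cells they largely stop, so for HeLa we can only suspect a false verdict of independence.

A flat add-back cannot prove complete block, so we need a breaker. Record control, mutant and ORAI triple-knockout cells side by side in 2 mM calcium, or use 5 µM Gd3+ as the zero. Then apply that Gd3+ dose to mutant cells that still spike. If they stop, residual entry was probably sustaining them.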